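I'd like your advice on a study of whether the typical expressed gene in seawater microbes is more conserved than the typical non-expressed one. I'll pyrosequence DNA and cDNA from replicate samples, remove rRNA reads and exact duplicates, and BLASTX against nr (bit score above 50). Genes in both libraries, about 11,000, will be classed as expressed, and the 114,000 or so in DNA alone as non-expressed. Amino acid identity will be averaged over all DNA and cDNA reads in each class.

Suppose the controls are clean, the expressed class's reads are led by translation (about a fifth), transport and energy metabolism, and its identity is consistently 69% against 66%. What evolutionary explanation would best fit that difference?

Let's start with what identity responds to: the distance between a read and its nearest relative in nr. That depends on evolutionary rate, but also on whose genomes have been sequenced. Abundant organisms are more likely to appear in both libraries, and if they have close references, as Prochlorococcus often does, our expressed class gains identity without any extra conservation. That could easily supply three points.

Now let's look at the averaging. We're asking about the typical gene, but giving every read a vote. A gene with a thousand transcripts counts roughly a thousand times, and only the expressed class gets those cDNA votes. Its leading category is translation, including ribosomal proteins and elongation factors, which are exceptionally conserved. Removing rRNA leaves their messages in place.

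What would we see if the typical expressed gene were no different? Suppose four fifths of the reads sit at 66%, and the translation fifth at 81%. We get 0.8 × 66 + 0.2 × 81 = 69%. That 81% is illustrative but entirely plausible, and conserved energy genes such as ATP synthase would lower the figure needed. Replicates would faithfully reproduce the gap.

So we shouldn't assign an evolutionary explanation yet. The likeliest reading is that a minority of heavily transcribed, conserved housekeeping genes lifts the read average. Let's calculate one identity per gene from DNA reads alone, compare distributions within taxa at matched DNA coverage, and repeat without translation genes. If a broad shift survives, stronger purifying selection on expressed genes becomes a reasonable explanation.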